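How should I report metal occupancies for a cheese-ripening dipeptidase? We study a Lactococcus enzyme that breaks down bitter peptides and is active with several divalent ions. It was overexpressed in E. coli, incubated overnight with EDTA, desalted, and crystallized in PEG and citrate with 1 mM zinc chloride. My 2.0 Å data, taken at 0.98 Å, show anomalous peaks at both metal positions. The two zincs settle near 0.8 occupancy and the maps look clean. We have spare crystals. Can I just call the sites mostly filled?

An occupancy of 0.8 is just what zinc, with 30 protons and 28 electrons as the ion, would refine to in a site filled by Mn²⁺, which has 23 electrons. Your enzyme could have picked up manganese in E. coli and held it through EDTA and the zinc addition. Evidence on how often this happens is sparse, and citrate could really have depleted the sites, so test a crystal. Your present peaks fit either metal, and restraints can conceal the 0.1 Å difference in bond length.

1. Back-soak a crystal in metal-free mother liquor so that dissolved zinc does not dominate, and record its X-ray fluorescence. Look for manganese at 5.90 keV and zinc at 8.64 keV.

2. Collect datasets from that same crystal at 0.98 and 1.305 Å, keeping Friedel mates apart. This is the decisive measurement, because zinc loses most of its anomalous signal beyond its 1.283 Å edge.

3. Compute two anomalous difference maps using your refined phases and an identical resolution cutoff.

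4. For each site, divide the peak height at 1.305 Å by that at 0.98 Å. Zinc's f″ goes from about 2.5 to 0.5 electrons, giving 0.2. Manganese's goes from about 1.3 to 2.1, giving 1.6. An intermediate value may mean shared occupancy. The datasets will differ in noise, so use visible sulfur peaks as a reference.

5. Read the ratios alongside the spectrum, since iron, cobalt, nickel and copper also give growing peaks. If several candidates survive, bracket their edges too. Manganese's is at 1.896 Å.

6. Refine the supported element with its own scattering factors, aiming for 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Refine each occupancy separately, and check for flat residual density and B-factors close to those of the ligands.

Those are the occupancies to report. Without more beamtime, compare your metal and sulfur peaks, request elemental analysis, and label the assignment provisional. Neither route establishes which metal the enzyme uses in Lactococcus.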